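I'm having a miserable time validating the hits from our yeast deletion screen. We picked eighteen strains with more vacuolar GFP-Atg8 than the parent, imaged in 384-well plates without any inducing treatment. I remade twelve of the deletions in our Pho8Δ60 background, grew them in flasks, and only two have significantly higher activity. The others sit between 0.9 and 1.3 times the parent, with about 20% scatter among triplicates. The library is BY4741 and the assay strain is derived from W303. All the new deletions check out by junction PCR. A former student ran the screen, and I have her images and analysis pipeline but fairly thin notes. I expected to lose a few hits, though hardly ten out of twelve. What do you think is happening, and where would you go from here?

I suspect the screen partly measured growth conditions. Cells in 384-well plates can become nutrient depleted, and vacuolar GFP also rises with reporter expression or slow growth. Pho8Δ60 measures bulk uptake and is insensitive at basal levels, probably partly because division dilutes the activated enzyme. Your scatter could also hide a real 30% increase, so those ten are inconclusive.

1. Check her images for links between hits and cell density, plate position, imaging order or vacuole size.
2. Compare GFP-Atg8 cleavage in four lost hits and their parents, using both backgrounds, in plates and log-phase flasks. Plate-only effects implicate culture conditions. Library-only effects suggest background or secondary mutations, so remake those in fresh BY4741.
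3. Repeat Pho8Δ60 with about six replicates, an atg1Δ baseline and a low-dose rapamycin condition to expose modest effects. Before dropping hits, arrest separate log-phase cultures with 200 mM hydroxyurea for 4 to 8 hours so signal can accumulate, checking that the treated parent stays at baseline.

Meanwhile, pursue your two confirmed hits.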